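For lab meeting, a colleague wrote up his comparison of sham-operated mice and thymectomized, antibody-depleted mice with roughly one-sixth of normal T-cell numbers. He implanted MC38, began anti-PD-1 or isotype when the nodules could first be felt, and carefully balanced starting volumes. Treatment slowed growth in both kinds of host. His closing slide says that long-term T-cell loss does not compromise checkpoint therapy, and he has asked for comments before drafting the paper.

The conclusion should be restricted to very small tumors. The surviving T cells still work and can suffice against early MC38, so even perfectly balanced groups may respond alike.

First, he should pilot antibody and isotype in both hosts over a range of starting volumes, including 100–200 mm³. Tumors that large respond in some laboratories and resist in others, so he needs to check his own system.

If no size distinguishes the hosts, he should grow thigh tumors to 100–150 mm³ and randomize. All four arms then receive 12 Gy locally and 4 mg/kg intraperitoneal cisplatin on day 0, followed by 10 mg/kg intraperitoneal anti-PD-1 or isotype on days 2, 5 and 8. Antigen release probably makes T-cell expansion the bottleneck, allowing shams to benefit where severely depleted mice cannot. Support for this regimen is slim, so he must confirm that his shams gain from the antibody.

Finally, he should test the host × treatment × time interaction in a mixed model of log volume, report every setting, and tie each claim to the setting that supports it.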